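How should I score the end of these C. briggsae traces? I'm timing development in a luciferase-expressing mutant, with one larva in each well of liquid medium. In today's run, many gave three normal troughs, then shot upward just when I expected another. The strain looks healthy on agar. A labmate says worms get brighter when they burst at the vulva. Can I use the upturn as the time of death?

Look at their heads first. In C. elegans, an upturn where a trough belongs can mark a molt with unshed pharyngeal cuticle, and the worm need not die right away. The evidence is narrow, so verify it in your species. Pipette affected worms and normal-trace siblings out of today's wells, keeping their identities. Under Nomarski optics, check for old cuticle attached through the mouth plug or a partly torn-out pharynx, then check the vulva for extruded tissue. Healthy worms on agar don't exclude this, because shedding trouble can be confined to liquid culture.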